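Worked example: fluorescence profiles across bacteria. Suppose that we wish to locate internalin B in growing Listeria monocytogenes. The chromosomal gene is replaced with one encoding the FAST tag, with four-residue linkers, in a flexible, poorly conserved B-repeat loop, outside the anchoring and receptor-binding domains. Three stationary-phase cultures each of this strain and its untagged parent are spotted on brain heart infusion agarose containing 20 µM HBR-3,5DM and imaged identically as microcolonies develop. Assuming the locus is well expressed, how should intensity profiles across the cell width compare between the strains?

Fluorescence arises where folded FAST binds HBR-3,5DM. This fluorogen is membrane-permeant, so it reports the fusion wherever it lies. Internalin B is exported through Sec in a largely unfolded state and retained in the envelope by its C-terminal GW modules, which bind teichoic acid polymers. FAST can fold after export and needs no chromophore maturation, so most of the signal should come from a thin shell around the cell.

The insertion could in principle disturb folding or anchoring. To change the profile, it would have to trap most of the protein inside or release most of it into the pad. A tag of about 14 kDa, joined by linkers within a flexible, poorly conserved loop, leaves the signal peptide and GW modules intact, making either outcome unlikely. Expression from the native locus also avoids overloading export. Some internalin B is normally shed, but this should disperse and add little background.

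Autofluorescence from the cells and brain heart infusion, together with weak nonspecific fluorogen signal, could mimic or obscure labelling. The identically imaged parent shows exactly what these contribute without FAST, and a well-expressed fusion should stand above them.

Optical blur could also hide the shell. The cells are roughly 0.5–0.8 µm wide, against a resolution of roughly 0.25 µm with a high-aperture objective. The two sides should therefore be distinguishable, although blur and light from the upper and lower envelope will partly fill the centre.

Across the midplane, the tagged strain should show two peaks at the cell edges with a shallower signal between them, corresponding to a fluorescent outline. The parent should give a much lower, nearly flat or weakly domed profile without paired peaks. That difference supports localisation of internalin B to the envelope of growing cells.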